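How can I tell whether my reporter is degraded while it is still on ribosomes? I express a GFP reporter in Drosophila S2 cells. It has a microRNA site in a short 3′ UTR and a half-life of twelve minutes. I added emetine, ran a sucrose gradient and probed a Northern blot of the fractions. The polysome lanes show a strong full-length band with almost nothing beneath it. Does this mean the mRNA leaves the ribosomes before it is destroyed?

At steady state, transcription keeps replacing full-length mRNA, which swamps any decay fragments, so your blot cannot settle this. Cut off that supply while existing transcripts enter decay. Add actinomycin D to 5 µg/mL, wait about one half-life (your twelve minutes), then add emetine to 100 µg/mL without washing. Harvest ten minutes later. You lose signal, but more of what remains is fragments. Look for shortened polysomal species that a 3′ probe detects and a 5′ probe misses. This timing rests chiefly on one reporter, so also try a shorter wait alongside emetine alone.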